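# CM272 boosts lentiviral and episomal reprogramming but abolishes iPSC colonies when added after Sendai transduction

An additive that improves reprogramming with one delivery system can eliminate it with another. In human fibroblasts, the G9a/DNMT1 inhibitor CM272 roughly triples the yield of induced pluripotent stem cell (iPSC) colonies with inducible lentivirus, and it also helps with episomal plasmids. Added after transduction with Sendai, an otherwise very efficient replicating RNA vector, it leaves no colonies.

The tempting approach is to pair a proven enhancer with an efficient vector, expect a modest loss at worst, and plate extra wells as insurance. Here the loss is total, and extra wells cannot make up for a yield of zero. Choose the additive and the vector together.

The likely reason is an antiviral response. CM272 induces type I interferon response genes in fibroblasts, which could suppress the RNA replication that Sendai needs to keep supplying the reprogramming factors. Lentiviral vectors and episomal plasmids do not depend on that replication. Alternatively, the drug, which halves fibroblast growth at about 300 nM, may kill or arrest cells already stressed by Sendai transduction.

The remedy is the same either way. If you need Sendai, omit CM272. If integration is acceptable, doxycycline-inducible lentivirus works with 200 nM CM272 given to the transduced cells for the 48 hours before induction. If you want CM272 without genomic integration, use episomal plasmids and add the drug after transfection, taking the lentiviral dose and duration as a starting point to adjust. Adding CM272 as an enhancer is fine with both of these vectors, although whether either combination outperforms untreated Sendai isn't established.

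The failure is known for CM272 added after CytoTune-iPS 2.0 transduction of human BJ fibroblasts and primary cells. Whether it extends to pretreatment and washout, other interferon-inducing additives, other G9a or DNMT inhibitors, or other RNA vectors isn't established, so do not assume that those combinations are safe.

Before relying on one of them, split a small batch of your cells between the additive and vehicle, using the same vector and your planned dose and timing. Count alkaline phosphatase-positive colonies around day 30. Colonies with vehicle but few or none with the additive mean that the combination fails in your system.

By default, run Sendai without CM272, and change to episomal plasmids or inducible lentivirus if you want the drug's benefit.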